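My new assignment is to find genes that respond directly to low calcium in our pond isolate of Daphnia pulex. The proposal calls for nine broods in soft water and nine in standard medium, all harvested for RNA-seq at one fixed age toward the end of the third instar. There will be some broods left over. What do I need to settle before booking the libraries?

The harvest time catches my eye. In clone R9, broods matched for age separate into two expression groups late in the first instar, a bigger difference than a predator cue produces. Whether that carries over to our isolate's third instar is an open question for me. If it does, I could blame calcium for an accident of which broods went where.

So I need unpooled broods and a PCA of the top 500 variable genes, colored by medium and by the premolt markers kkv and nvd1.

Should the markers barely vary, I'll test normally. Should they divide cleanly by medium, counts won't reveal whether calcium acts directly or shifts development, and I'll start by trying to time molts in the leftovers.

Should they follow a pattern spanning both media, I'll use PC1 of their variance-stabilized counts as a score and run a likelihood-ratio test of `~ score + medium` against `~ score`. Clear groups would mean working inside one with replicates from each medium. Since this could erase true calcium effects, I'll also report the untouched comparison. I'm booking eighteen libraries.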